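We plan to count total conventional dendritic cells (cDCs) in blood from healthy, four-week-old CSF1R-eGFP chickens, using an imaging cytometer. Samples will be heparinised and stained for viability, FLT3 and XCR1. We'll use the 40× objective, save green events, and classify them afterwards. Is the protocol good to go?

Your acquisition rule makes one label the condition for being recorded. If that label misses some of the population, the count falls and the file shows no trace of why. Similarly, grafted human neurons can silence their reporter, so researchers who choose glowing cells never sample them.

Here, dark cDCs would be lost for good. In young birds' spleens, about a fifth of cDCs have little or no eGFP despite equal surface CSF1R. Blood may differ, so check before committing.

Remove the green requirement and trigger on brightfield, first depleting the nucleated red cells that would otherwise swamp the file and checking leukocyte recovery. Gate FLT3-high, XCR1-positive cells from all live singlets, confirming in a pilot that they are MHCII-high and KUL01-negative in blood. Count that whole population, and score its eGFP afterwards.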